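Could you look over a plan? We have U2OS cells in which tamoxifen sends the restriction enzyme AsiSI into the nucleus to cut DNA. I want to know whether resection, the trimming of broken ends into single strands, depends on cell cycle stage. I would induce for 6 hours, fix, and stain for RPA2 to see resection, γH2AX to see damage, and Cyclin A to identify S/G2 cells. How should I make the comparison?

Most people would split the 6-hour cells by Cyclin A and count RPA foci. That can miss a difference that exists only early. When I-PpoI nuclease mRNA is used to cut ribosomal DNA in U2OS and RPE-1 cells, resection stays largely in S/G2 for 2 hours, then starts appearing in G1 by about 4. Whether AsiSI breaks follow that schedule is unsettled, but if they do, your stages could look misleadingly alike.

Fix coverslips from one induction at 0, 1, 2, 4 and 6 hours. Count RPA foci at γH2AX-marked sites per damaged cell, separately for Cyclin A-positive and Cyclin A-negative cells. Take each group's background from a catalytically inactive enzyme control. Deplete the resection factor CtIP to test whether the foci reflect resection, including any late G1 foci.

Find the earliest time when both groups are damaged and either has RPA above background. If the gap seen then holds at 6 hours, keep your original schedule. If it narrows, answer your question from the early sample and report the late G1 signal separately.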